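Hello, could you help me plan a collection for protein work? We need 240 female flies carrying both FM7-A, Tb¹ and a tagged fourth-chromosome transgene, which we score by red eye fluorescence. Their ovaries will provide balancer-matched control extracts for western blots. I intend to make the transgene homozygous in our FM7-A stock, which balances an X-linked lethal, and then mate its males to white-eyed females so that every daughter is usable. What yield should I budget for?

Your scheme needs a father that cannot survive. FM7-A is an X;4 translocation consisting of Ts(1), marked with Bar and Tubby, and Ts(4), an unmarked fourth carrying the essential X tip and rDNA. Making your transgene homozygous removes Ts(4) and kills balancer males. Here is how I would proceed.

1. Confirm your stock. Cross balancer females to males homozygous for a recessive fourth-chromosome marker, and backcross the balancer daughters. The translocation gives marked balancer daughters but essentially no marked balancer sons. With an intact balancer, about half those sons are marked.

2. Switch balancers if you can. Put the lethal over fluorescent FM7c, then make the transgene homozygous, which removes Ts(4). Use that balancer for experimental flies too. Every regular daughter of your collection cross will then qualify. Alternatively, Dp(1;f)1187 rescues FM7-A males, although you would have a duplication to track.

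3. Otherwise, use heterozygous fathers. Cross stock virgins to transgene homozygotes and collect Bar sons, which are normally Ts(1)/Y; Ts(4)/transgene.

4. Draft a budget. Their fluorescent daughters make up p = tv/(tv + 1 − t) of all daughters, with t the transgene's share of Ts(1) sperm and v those daughters' relative survival. Assuming 0.5 for each means screening about 720, where Mendelian reasoning suggests 480.

5. Run a pilot before committing to that budget. The survival figure is rough and t is unmeasured. Because rDNA mediates X–Y pairing, Ts(4) might segregate away from the Y and leave far fewer fluorescent daughters. Count sons and daughters separately.

6. Scale from the lower confidence limit of p. If that limit were 0.15, you would plan to screen 240/0.15 = 1,600 daughters.

7. Check that the controls really match. These fluorescent daughters normally lack Ts(4), so they have one X tip and less rDNA than balancer females that retain it. That is another reason to prefer step 2.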